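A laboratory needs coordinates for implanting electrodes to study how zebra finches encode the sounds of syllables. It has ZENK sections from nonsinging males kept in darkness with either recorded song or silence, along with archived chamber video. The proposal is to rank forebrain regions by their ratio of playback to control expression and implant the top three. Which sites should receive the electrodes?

The ranking must reflect hearing, but movement also induces ZENK, notably beside the song nuclei. Allowing for saturation, approximate a region's signal as

log(expression) = a + b × M + c × playback,

where M = log(1 + movements) and playback is 0 or 1. Subtracting group means gives

difference in mean log expression = c + b × (difference in mean M).

You want c. Because song can make half or more of the birds hop even in darkness, the second term could send an electrode into tissue where c is zero. That term vanishes when both groups are still.

Therefore, count hops, steps and wing movements blind, covering the session and the hour before. Fix a cutoff from resting controls without consulting expression, and rank regions using only awake, silent birds that meet it in both groups. Report the movers separately. Regression cannot substitute if the groups do not overlap in movement.

If you are n listeners short, test about n/p more before implanting, where p is the fraction qualifying. One half is only a thinly supported guess, so estimate p from your footage.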